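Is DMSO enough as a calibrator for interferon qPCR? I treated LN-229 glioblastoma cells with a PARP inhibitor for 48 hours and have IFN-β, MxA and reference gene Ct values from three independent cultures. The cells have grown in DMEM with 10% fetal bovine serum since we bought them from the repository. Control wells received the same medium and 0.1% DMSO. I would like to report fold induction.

Yes, use your DMSO wells. A matched vehicle can mislead when cells are grown in human platelet lysate, which can activate interferon signalling and raise the baseline before any drug is added. Your cells have been in fetal bovine serum throughout, so that concern does not apply and no medium comparison is needed.

For each culture, subtract the reference Ct from the target Ct to get ΔCt. Subtract the vehicle ΔCt from the treated ΔCt to get ΔΔCt. Run statistics on the ΔCt values and report fold induction as 2^(−ΔΔCt).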